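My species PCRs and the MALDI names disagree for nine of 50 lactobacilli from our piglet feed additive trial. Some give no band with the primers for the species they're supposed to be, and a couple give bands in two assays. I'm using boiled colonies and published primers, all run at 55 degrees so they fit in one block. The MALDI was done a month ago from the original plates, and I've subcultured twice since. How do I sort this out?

I'd suspect the PCR conditions first, especially the shared 55 degrees. Primers designed for higher temperatures can cross-react with relatives, giving double positives, while those needing lower ones may fail. Run each assay with its published conditions, or use a gradient with a known target strain and its closest relative. Only count bands of the expected size, and include a no-template control.

For missing bands, the boiled template is the likeliest cause, because lactobacilli lyse poorly and too much colony inhibits PCR. Test your existing lysates with universal 16S primers, neat and diluted 1:10. A band only after dilution means inhibition, and none at either suggests poor lysis. Bead beating fixes the lysis, as does a kit prep after 30 to 60 minutes in 20 mg/mL lysozyme at 37 degrees.

Next come mixed or swapped cultures, which could produce either symptom after two subcultures. Some MALDI names may also be wrong, so check the original hit lists for scores below 2.0 or close runners-up. Pig isolates can be poorly covered by libraries, and relatives such as johnsonii and gasseri, amylovorus and crispatus, or plantarum and pentosus can confuse both methods.

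The quickest way through is to streak the nine to single colonies twice, keeping different colony types separate. Then use one fresh culture for MALDI with formic acid extraction, a clean DNA prep and a glycerol stock, so everything refers to the same organism. Take two isolates that agreed along as controls. If the MALDI name holds and the PCR now agrees, it was the PCR or a mixture you've since removed. If the name changes, suspect a mixture, swap or weak first call, and go back to your earliest stock.

For any that still disagree, sequence near-full-length 16S, adding pheS for close relatives, and go with that result. Check the primers in Primer-BLAST too, since older sets predate many current species. If you need to identify the additive strain itself, use a strain-specific assay, as piglets may carry the same species naturally.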